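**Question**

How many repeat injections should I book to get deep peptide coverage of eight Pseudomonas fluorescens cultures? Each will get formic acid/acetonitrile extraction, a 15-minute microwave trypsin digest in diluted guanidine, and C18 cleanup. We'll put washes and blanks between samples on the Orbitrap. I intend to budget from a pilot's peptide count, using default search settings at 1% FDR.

**Best answer**

Most people would ask about carryover, but your washes and blanks cover it. My concern is that the budget rests on a count taken after an automatic exclusion. When a rule fits only ordinary cases, it misses the same unusual ones however often you repeat the measurement. Veterinary labs meet this when a single glycine growth cutoff misassigns some Campylobacter isolates, probably because they are unusually tolerant for their subspecies.

Your cutoff is the default of about two missed cleavages. Heavily miscleaved peptides can make up most of such a fast digest, so the pilot would understate coverage, and you'd buy injections to collect more unmatchable spectra.

Moving from two to five typically returns about 2.4 times as many peptides from the same files, though proteins needn't rise equally. Before booking, plot the pilot's precursor masses, including the unidentified ones that your results omit. Accommodate about 6,000 Da and the observed charges, and lift the length cap. Search at two, three, four and five, higher if still gaining, always at 1% FDR. Fix the limit where gains flatten, then budget by how much each repeat injection adds.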